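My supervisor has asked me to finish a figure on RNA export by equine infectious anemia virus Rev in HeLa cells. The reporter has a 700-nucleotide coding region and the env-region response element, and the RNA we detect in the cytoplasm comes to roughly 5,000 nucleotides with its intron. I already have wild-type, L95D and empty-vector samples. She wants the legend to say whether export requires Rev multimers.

The retained intron makes this a long cargo, and long cargoes tend to depend more on multimerization. Still, my L95D samples can't establish that. The protein also loses nuclear localization and fails on tolerant transcripts too.

A C-terminal SV40 nuclear localization signal would partly correct this, but I'll make E109K, whose normal localization makes a defect easier to attribute. After checking its staining, I'll measure export against wild type for this reporter and a short control. A clearly larger reporter deficit supports dependence for this RNA alone. No deficit would be inconclusive, since E109K still self-associates somewhat.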